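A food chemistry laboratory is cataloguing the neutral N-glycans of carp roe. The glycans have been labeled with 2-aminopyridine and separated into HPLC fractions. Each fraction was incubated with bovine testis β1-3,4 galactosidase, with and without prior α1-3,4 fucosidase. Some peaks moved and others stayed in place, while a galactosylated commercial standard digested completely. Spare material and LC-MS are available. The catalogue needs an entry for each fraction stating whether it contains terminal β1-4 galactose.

Withhold the verdict "absent" from the stationary peaks until you have checked for galactose attached to another galactose. The reason follows from how a shift comes about.

A peak moves only if the sugar is there and the enzyme can remove it. Immobility therefore implies absence only if the enzyme can cleave every form of that sugar in the sample. In Lewis x, a neighboring fucose hinders cleavage, which is why fucosidase is used first. Zebrafish eggs, however, can cap the Lewis x galactose with another β1-4 galactose. That cap resists the bovine enzyme and also shields the fucose, so neither digest can begin. An ordinary standard tests only galactose on GlcNAc and disappears regardless.

Two different molecules thus give identical data: one without terminal galactose, and one with every antenna capped. The resistances are qualitative zebrafish observations, so in carp they are a possibility to check. Each step below helps separate the two cases.

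1. A cap adds mass, so assign compositions using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Flag hexoses beyond three core mannoses and one galactose per antenna. Free egg glycans often have only one core GlcNAc, and extra mannose or different branching can mislead the count.
3. The bovine enzyme also cleaves β1-3, so assign linkage with a β1-4-specific galactosidase beside inactive-enzyme controls. Trust its negatives only after it cleaves a known Galβ1-4Gal glycan.
4. Give resistant peaks fucosidase, then galactosidase. Losses of 146 and then 162 Da support uncapped antennae.
5. Fragment the survivors and partial products. Hex2HexNAc1dHex1 supports a cap without proving linkage. Confirm with a cap-validated galactosidase, then fucosidase, then galactosidase, checking each loss, or use authentic standards or methylation analysis and NMR.

Enter "present" for linkage-specific evidence, and "absent" only when composition, structure or digests validated on capped and fucosylated antennae exclude it in every peak. Everything else is "resistant, unresolved."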